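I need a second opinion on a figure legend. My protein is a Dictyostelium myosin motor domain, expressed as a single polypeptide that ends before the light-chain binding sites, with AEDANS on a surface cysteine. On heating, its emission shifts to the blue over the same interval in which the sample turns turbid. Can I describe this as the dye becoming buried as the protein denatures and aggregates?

A hasty legend invoking light-chain release would describe a subunit your sample lacks. That explanation matters when the dye rides on a noncovalently bound chain, which may emit further to the blue once free and so needs its own reference spectrum. Your dye is attached to a lone polypeptide, with no partner to leave.

Go ahead with the usual reading. Plot I450/I535 against temperature, fit a sigmoid and report the midpoint with the heating rate. Say that the dye enters less polar surroundings, consistent with burial during denaturation and aggregation.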